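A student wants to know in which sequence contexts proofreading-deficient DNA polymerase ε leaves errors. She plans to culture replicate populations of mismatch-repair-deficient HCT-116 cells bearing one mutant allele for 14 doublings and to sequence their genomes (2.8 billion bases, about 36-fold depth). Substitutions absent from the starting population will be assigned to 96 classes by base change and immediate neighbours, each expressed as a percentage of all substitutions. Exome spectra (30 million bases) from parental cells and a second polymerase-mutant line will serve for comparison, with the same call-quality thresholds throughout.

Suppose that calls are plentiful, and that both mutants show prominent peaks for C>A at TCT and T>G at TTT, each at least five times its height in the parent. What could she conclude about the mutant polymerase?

Each peak's height depends both on how readily an error arises and survives in that context and on how often the context occurs in the DNA examined. Percentages of all substitutions do not correct for the second factor, which matters because one mutant is measured across the genome and the parent across the more GC-rich exome.

For composition alone to explain the peaks, TCT and TTT would have to be about five times as frequent in the genome as in the exome. As a rough estimate, TTT is up to about twice as frequent, and TCT differs much less. Composition could therefore inflate the T>G peak noticeably, but could not create either enrichment. Moreover, the second mutant and the parent are both measured as exomes, and the fivefold difference persists in that like-for-like comparison.

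Another possibility is that the peaks come from mismatch repair deficiency or from calling artefacts, such as oxidative damage read as C>A. However, the parent shares the repair defect and the quality thresholds, and an artefact would have to favour the same two contexts in both mutants, across different library types, while sparing the parent. That is unlikely, particularly as these two changes are established features of defective polymerase ε proofreading.

She could reasonably conclude that the mutant polymerase leaves a context-biased pattern of errors, with characteristic hotspots for C>A at TCT and T>G at TTT, visible when mismatch repair is deficient. The classes combine complementary strands, so they do not identify which mispair was made, and the percentages describe relative preferences, not absolute error rates. Dividing by the trinucleotide counts in each callable region would refine the comparison of peak heights without changing the conclusion.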